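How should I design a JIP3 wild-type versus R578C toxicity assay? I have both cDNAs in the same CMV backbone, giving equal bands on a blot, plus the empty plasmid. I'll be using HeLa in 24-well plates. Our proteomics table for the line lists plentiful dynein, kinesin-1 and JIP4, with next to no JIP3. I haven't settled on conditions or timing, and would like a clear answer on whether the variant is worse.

Best answer: People will warn you that one construct may simply express better, but your equal bands answer that. Pay attention instead to whether cells without your protein have a stand-in for it. If they do, the normal protein arrives where there is no shortage, and may tip a useful activity into a destructive one. Your comparison then has two sick samples.

JIP4 on your list is a JIP3 paralog, and in ordinary HeLa both of your constructs cause apoptosis. You would probably conclude that the mutation changes nothing. Additive activity is the likely reason, although R578C also binds JIP4 less well, and the evidence is limited.

Since JIP4 can mask the variant's toxic gain of function, use six conditions: your three plasmids, each with control or JIP4 siRNA. Seed at roughly 70% confluence. The next day, transfect 7.5 nM siRNA using RNAiMAX. Wait 24 hours, add 1 µg/mL plasmid with Lipofectamine 2000, leave overnight and allow another 24 hours for recovery. Adjust these starting doses if the depleted vector cells look unwell.

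Read viability and caspase activation, and blot spare wells for JIP4 and JIP3. Divide by empty vector within each siRNA, and test the construct-by-siRNA interaction over independent runs. You have support for a toxic gain of function if knockdown spares the wild-type wells while the R578C wells keep dying.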